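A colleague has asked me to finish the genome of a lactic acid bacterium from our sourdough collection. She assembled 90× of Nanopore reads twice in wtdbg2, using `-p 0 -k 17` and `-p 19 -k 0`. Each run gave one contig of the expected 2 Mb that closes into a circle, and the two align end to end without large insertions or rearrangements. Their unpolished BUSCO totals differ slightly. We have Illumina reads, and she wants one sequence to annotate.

Is there anything to lose by picking one? Ordinary and homopolymer-compressed seeds can leave fragmented assemblies with different missing regions, and then the poorer draft may supply genes or joins through a merge. Here, though, both runs cover the same closed chromosome from end to end. There is no gap to fill and no join to gain. The small BUSCO difference most likely reflects consensus errors disrupting gene predictions, which polishing should repair.

I will take the higher-scoring contig, trim any overlap between its ends, and run three rounds of Racon. Then I will rotate it to start at dnaA, which moves the old junction into the interior, and run up to three rounds of Pilon with the Illumina reads.

Afterwards I will map the long reads back to check for even coverage and support across that junction. I will repeat BUSCO and compare short-read k-mers with the sequence, which should also flag any small plasmid that was missed. If those checks are clean, I will hand it over for annotation.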